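In wheat canopy reflectance work, two configurations of one field spectrometer model, differing in both mirrors and grating, give correlated but offset values of the water index NWI-3, which is (R970 − R880)/(R970 + R880). This has only been reported in passing, with no size or direction to expect. Don't count on a white reference panel to remove the offset. If you pool sites or seasons measured with different setups, you risk mistaking an instrument difference for a difference in crop water status.

The cause isn't established. One possible explanation is that the optics capture light at 970 nm with different efficiency. Another is that individual units differ in wavelength calibration, dark correction or viewing position, whatever their optics.

Whichever is right, read the same plots simultaneously with both setups before comparing absolute values. Arrange this overlap before an upgrade, while the old configuration still exists. Include both wet and dry canopies. Run each setup with the white panel, height, field of view and processing that it uses for the data you want to combine. Look at the paired differences, because neither a good correlation nor tight replicates show that two instruments agree. Judge those differences against the effect you want to detect.

If the differences are systematic and large enough to matter, correcting one setup's values to the other's scale is a workable way to combine them. The first thing to try is adjusting by the mean difference, or by a fitted line if the difference changes with the index. Check the correction on plots that weren't used to fit it, preferably from another day, and carry the remaining error into your comparison. Don't assume that one correction holds across seasons.

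The offset is known for the Ocean Optics Jaz, between aluminum mirrors with a 750 nm blaze grating and silver mirrors with a 1000 nm blaze grating. Whether it arises with only one component changed, between identically configured units, or for other indices isn't established. So run the paired check whenever you combine instruments or change optics, for each index you use. Data from one unchanged, stable instrument need no such correction.

Let the paired readings decide. If the differences are negligible, pool the data. If they are systematic, correct to one scale and verify it. If they are large and erratic, or you have no paired readings, compare only within each setup, and report any site or year difference that coincides with the instrument change as confounded.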